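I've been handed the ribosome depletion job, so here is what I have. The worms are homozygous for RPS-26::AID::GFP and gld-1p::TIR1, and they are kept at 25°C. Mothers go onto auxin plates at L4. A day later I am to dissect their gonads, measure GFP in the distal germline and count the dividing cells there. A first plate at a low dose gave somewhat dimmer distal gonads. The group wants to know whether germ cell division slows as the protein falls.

Do I need a different driver before touching the dose? I would if the goal were hatchlings with less ribosomal protein. There, gld-1p can leave levels unchanged even at 1 mM auxin, and I would use sun-1p, which also acts in early embryos. But my measurements are in the mother's distal germline, where gld-1p is mainly active, and that tissue is already dimming. Nothing has to carry through to offspring. I'll keep this strain, run an ordinary dose series with untreated controls, and plot dividing cells against background-subtracted distal GFP.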